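To a bacteriologist, a plate with no background growth suggests that any colony on a spot of transferrin must be using its receptor for that iron-binding protein. Yet with just enough iron chelator to clear the background, receptorless mutants grow too, probably because another transporter collects iron that leaks free. More chelator separates the strains.

The general point is that assay conditions decide how many paths lead to the measured result. With two open, closing one may reveal nothing.

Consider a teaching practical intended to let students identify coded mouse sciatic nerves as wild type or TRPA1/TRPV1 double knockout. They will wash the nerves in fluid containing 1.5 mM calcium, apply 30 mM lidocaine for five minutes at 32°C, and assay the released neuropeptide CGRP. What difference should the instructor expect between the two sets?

Like growth, released peptide carries no label showing which path produced it, so we must ask whether these conditions admit a second. They do. The channels take the receptor's place, and the leaked iron is matched by channel-independent secretion, which 30 mM lidocaine drives partly through internal calcium stores. Wild-type release is also lower than at 10 mM, a fact that the analogy could not predict. Both sets will give similar readings, and students will infer that the channels are irrelevant.

On the plate, the extra path is closed by raising a concentration, whereas here it is avoided by lowering one. Use 10 mM lidocaine, made with 2.89 mg/mL of the hydrochloride monohydrate and checked at pH 7.4. Expose each nerve once and subtract its baseline. The instructor can then expect strong wild-type release, over 90% less if either channel is missing, and none from double knockouts.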